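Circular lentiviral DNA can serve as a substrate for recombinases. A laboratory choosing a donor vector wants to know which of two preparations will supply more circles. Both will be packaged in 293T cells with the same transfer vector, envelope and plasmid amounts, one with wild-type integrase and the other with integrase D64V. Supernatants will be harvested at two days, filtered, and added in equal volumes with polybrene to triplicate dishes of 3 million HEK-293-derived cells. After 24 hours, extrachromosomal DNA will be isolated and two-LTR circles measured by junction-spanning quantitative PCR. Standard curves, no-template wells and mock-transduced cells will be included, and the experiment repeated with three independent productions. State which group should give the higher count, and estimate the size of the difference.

Let's follow a vector genome. It is packaged, enters a cell, is reverse-transcribed over several hours and reaches the nucleus. Could D64V hinder that journey? Some integrase mutations do disrupt assembly or reverse transcription, but this active-site substitution leaves those steps essentially intact. We would need a severalfold delivery deficit to erase its advantage, and matched productions should usually differ by less than about twofold. A p24 measurement would confirm that.

In the nucleus, our linear DNA meets competing fates. Wild-type integrase commits much of it to chromosomes. With D64V, that exit is closed, so more remains for cellular end joining to turn into two-LTR circles. At 24 hours these have had time to form and have been diluted little by division, similarly in both groups.

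We might also worry about carried-over plasmid, but it lacks the joined LTR ends, so a specific junction assay should not count it.

We therefore expect D64V to give the higher count, by roughly fivefold, with about two- to tenfold plausible. Wild type will still yield detectable circles, but D64V is the better source of circular donor.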